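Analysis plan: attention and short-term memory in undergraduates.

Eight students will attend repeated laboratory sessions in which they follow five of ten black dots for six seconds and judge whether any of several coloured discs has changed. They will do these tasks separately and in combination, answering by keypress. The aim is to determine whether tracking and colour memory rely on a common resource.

Where a dual-task cost appears depends partly on trial order. Tracking enclosed within a retention interval can seem unaffected while memory suffers, even when calibrated and reported first. Our tasks will therefore begin and end together.

1. Calibrate speed and disc number individually to 70% correct, using about 50 widely spaced and 50 near-threshold trials per task. Practice should lift this to about 75%.
2. Display colours and target rings jointly for 1.2 seconds, then remove the rings, whiten the discs and move the dots.
3. Stop and present both probes at once.
4. Only then request one randomly selected answer.

Baseline blocks will look identical, with one set ignored. We will collect roughly 250 responses per task and load from each student and fit individual logistic regressions with task, load and their interaction. Cost equals logit(single) minus logit(dual), with logit(p) = ln[p/(1−p)]; a cost of 0.6 lowers 75% to 62%.

Evidence for the design is limited, so we will inspect individual agreement and ceiling effects. Mutual costs could reflect competition during encoding as well as storage.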